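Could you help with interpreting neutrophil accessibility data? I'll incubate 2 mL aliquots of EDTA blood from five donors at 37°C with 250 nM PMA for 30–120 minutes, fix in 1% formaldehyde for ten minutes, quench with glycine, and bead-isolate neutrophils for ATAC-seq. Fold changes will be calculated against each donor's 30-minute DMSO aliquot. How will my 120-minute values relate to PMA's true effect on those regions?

Let's follow a neutrophil through the tube. PMA enters and activates protein kinase C within minutes. EDTA has bound the extracellular calcium and magnesium, but PMA mimics diacylglycerol and doesn't need calcium influx. Chelation also limits integrin-dependent sticking and clumping, which helps us recover activated cells.

By 120 minutes, our cell has spent 90 minutes longer at 37°C than its comparator, so we measure PMA's effect plus any drift over that interval. How much would an unstimulated cell change? It remains in its own plasma, unpurified, for a time well short of the many hours usually needed for spontaneous apoptosis. The draw, warming and DMSO exposure are shared with the baseline, and fixation precedes bead handling. To explain a fourfold change, drift would itself have to approach fourfold, which is unlikely at most regions, while 250 nM PMA is an overwhelming stimulus.

Our cell may also begin decondensing its chromatin on the way to forming an extracellular trap. That is a real PMA effect, although cells that have already ruptured will be lost. Rupture generally builds up over two to four hours, so we should still recover much of the population, and cell yields will indicate how much.

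We can therefore expect the 120-minute values to approximate PMA's true effect in direction and size at clearly responding regions, read as relative accessibility in neutrophils recovered from EDTA blood. The earlier baseline should add only a small error. We would need a 120-minute DMSO aliquot mainly to interpret subtle changes appearing only late.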